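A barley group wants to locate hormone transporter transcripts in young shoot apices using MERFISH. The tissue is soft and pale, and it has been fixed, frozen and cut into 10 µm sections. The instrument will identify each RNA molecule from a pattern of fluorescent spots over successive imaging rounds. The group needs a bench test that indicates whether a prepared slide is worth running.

Each pixel records probe light plus background. As background rises, so does its noise, and spots become harder to decode. A useful test must therefore assess fluorescence.

Visibility by eye depends largely on scattering. Protease and detergent remove protein and lipid, but should leave polysaccharide walls, which still scatter light. This probably explains why wheat inflorescence sections can decode well without becoming transparent. Barley also has walls, so a transparency test could reject good slides.

With no visual endpoint, digestion must be timed. After hybridization and embedding, use clearing buffer with proteinase K for one day at 47 °C, then without it for one to four days at 37 °C.

Background needs its own baseline. Before hybridization, record it at 10× in the DAPI channel, photobleach for 3–8 hours in 70% ethanol, and compare under equal illumination. Check again on run day, bleaching 3 hours more if needed. After successful DAPI and PolyT staining, accept slides whose nuclei stand out against diminished background.

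These conditions come from limited experience in wheat, so pilot them in barley and examine blanks and known markers.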